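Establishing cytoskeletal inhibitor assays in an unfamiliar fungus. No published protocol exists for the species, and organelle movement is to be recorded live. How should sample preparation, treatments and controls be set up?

Start by getting untreated hyphae to grow steadily on the microscope, then find the lowest dose that disrupts each cytoskeletal system. Grow the fungus on thin, clear agar medium, invert a block from the colony margin onto liquid medium in a glass-bottom dish, and allow 30 to 60 minutes for recovery at growth temperature. Germlings in channel slides are better for washouts, if spores are available.

For microtubules, try benomyl and nocodazole at 1, 3, 10 and 30 µg/ml, since some fungi resist one or both. Extend nocodazole to 100 µg/ml (330 µM) from a 10 mg/ml stock, watching for crystals, because Podospora can need about that much to lose its microtubule bundles within minutes. Your species may need far less, so check the microtubules at each dose. For actin, try latrunculin A or B at 1, 5 and 20 µM. Dilute DMSO stocks into warm medium, keeping the solvent constant and at or below 1%.

Record before treatment and at 10 and 30 minutes. Use about five frames per second for endosomes, or one frame every 10 to 30 seconds for nuclei. Without tagged strains, FM4-64 labels endocytic compartments and MitoTracker labels mitochondria. Load FM4-64 first, because its uptake needs actin.

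Include untreated, solvent-only and washout controls, plus a known sensitive species such as Aspergillus nidulans to prove the stocks work. Confirm disruption by tagged tubulin or immunostaining where possible, since surviving bundles could keep organelles moving. Tip swelling supports an actin effect. Measure tip growth throughout, because growth arrest alone can alter organelle movement. Aim for ten hyphae per condition from each of three independent cultures.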